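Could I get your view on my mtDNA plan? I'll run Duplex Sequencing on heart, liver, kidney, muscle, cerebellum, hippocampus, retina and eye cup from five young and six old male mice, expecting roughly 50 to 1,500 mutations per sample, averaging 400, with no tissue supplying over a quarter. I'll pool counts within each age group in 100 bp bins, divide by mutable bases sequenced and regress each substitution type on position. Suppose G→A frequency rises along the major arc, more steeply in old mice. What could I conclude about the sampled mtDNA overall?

Pooling adds up mutations and bases sequenced, so samples count according to what they contribute. Could one tissue be setting the slope? Your samples vary thirtyfold, but there are 88 of them, giving roughly 35,000 mutations, and no tissue supplies over a quarter. One tissue would need an extreme gradient to create a substantial slope against seven flat ones, so I'm comfortable with the pool.

You could conclude that G→A mutations in the sampled mtDNA accumulate unevenly along the major arc, and that the absolute difference between its ends grows with age, provided the age-by-position interaction holds. That fits deamination of cytosines on the heavy strand while it lies single-stranded during replication.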